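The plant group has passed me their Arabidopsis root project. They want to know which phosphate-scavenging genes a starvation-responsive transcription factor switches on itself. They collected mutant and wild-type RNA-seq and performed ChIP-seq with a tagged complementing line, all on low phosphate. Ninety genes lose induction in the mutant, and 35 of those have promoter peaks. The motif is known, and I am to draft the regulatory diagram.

My first instinct is to route the other 55 through a box marked "unknown regulator." That would claim the factor is absent from their promoters, which ChIP cannot establish. An occupied site yields no peak if the protein crosslinks poorly or its tag is hidden. For yeast Hap2/3/5, such losses cluster near transcription starts. I do not know whether roots behave similarly, so I will check which independently verified sites our peaks recover and where any missed ones sit.

For the diagram, I will search all ninety promoters and the beginnings of their transcribed regions for the motif. Peaks over motifs earn solid arrows. Motifs without peaks earn dashed arrows, meaning possibly direct, since a short match can be accidental. Only genes lacking both go through the box.

A second good root ChIP dataset might turn many dashed arrows solid, but its silence would erase none. To resolve them, I will suggest comparing intact and motif-mutated promoter reporters in starved wild-type and mutant roots, starting with phosphate genes whose motifs are proximal. Losing factor-dependent induction would support a direct arrow without relying on fixation or antibodies.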